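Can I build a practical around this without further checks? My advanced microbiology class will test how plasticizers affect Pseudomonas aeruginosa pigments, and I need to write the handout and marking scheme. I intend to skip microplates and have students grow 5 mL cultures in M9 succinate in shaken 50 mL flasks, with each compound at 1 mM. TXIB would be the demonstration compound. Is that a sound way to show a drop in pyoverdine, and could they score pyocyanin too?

Yes, that is the right setup for pyoverdine. Under those conditions some plasticizers, including TXIB, lower it, with reductions of roughly 20–80%. The same compounds show nothing in King B microplates, so the more convenient class format could leave everyone concluding that they are inert. The one thing to rehearse is your strain. The effect holds in at least one P. aeruginosa strain, but yours may respond differently.

Use this procedure for both the rehearsal and the handout, under your usual containment rules for the organism.

1. Put 5 mL of M9 succinate in each 50 mL Erlenmeyer flask, allowing three flasks per treatment. Keep the one-tenth fill even if glassware is short.
2. Add plasticizer to 1 mM. Give the controls the same amount of solvent, for example 0.1% ethanol.
3. Prepare a blank for each compound, containing everything except bacteria.
4. Inoculate the cultures from one starter and shake everything for the same time.
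5. Read culture A580, spin down the cells, and read supernatant A405.
6. Subtract the blanks, divide A405 by A580, and express the result as a fraction of the solvent control.

Have students tabulate both absorbances as well as the ratio. Plasticizer droplets could push up A580 and imitate inhibition, and a clumped culture gives an unreliable A580.

Your marking scheme should allow for negatives, because several plasticizers give no significant reduction even in flasks. Give full credit for "no detectable effect at 1 mM in shaken M9 succinate flasks", and less for a bare "no effect".

Pyocyanin would make a poor demonstration. It shows no significant response in King A plates, and what it does in flasks is unsettled. Write the practical around pyoverdine alone, keep your flask design, and run TXIB against solvent once before printing the handout.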